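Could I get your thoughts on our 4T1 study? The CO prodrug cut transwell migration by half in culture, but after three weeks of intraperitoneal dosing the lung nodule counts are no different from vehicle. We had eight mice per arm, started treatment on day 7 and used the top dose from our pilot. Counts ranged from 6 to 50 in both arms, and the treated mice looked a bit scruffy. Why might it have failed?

My best bet is that treatment started too late, although the study was also too noisy to exclude a useful effect.

1. You may have missed the step CO affects. After tail vein injection, seeding is over well before day 7, and orthotopic tumors can already be shedding cells. Start a day before intravenous injection, or within days of implantation.

2. Variation could hide a benefit. With counts of 6 to 50, eight mice could miss even a halving. Power from your observed SD, probably 15 to 20 per arm, and score lung tumor area blind.

3. Exposure may be too brief compared with culture. Measure carboxyhemoglobin at 15, 60 and 240 minutes, and if it falls quickly, try splitting the same weekly total into more doses. You can measure lung CO too, but its endogenous background can hide an effective dose, so judge dose and schedule by tumor burden and tolerability.

4. The transwell result may reflect toxicity or the scaffold. Repeat it with matched viability counts and spent prodrug.

The scruffiness suggests the dose is poorly tolerated over three weeks. Review weights and any necropsy signs of peritoneal irritation with your vet, and try half the dose.

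I'd do the transwell controls and carboxyhemoglobin check first, then compare early and day 7 starts against vehicle and spent prodrug. If early treatment fails on a tolerated schedule, try inhaled CO to learn whether the prodrug or CO itself is falling short. Any saved lung blocks are worth sectioning now, since surface counts miss differences in lesion size.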